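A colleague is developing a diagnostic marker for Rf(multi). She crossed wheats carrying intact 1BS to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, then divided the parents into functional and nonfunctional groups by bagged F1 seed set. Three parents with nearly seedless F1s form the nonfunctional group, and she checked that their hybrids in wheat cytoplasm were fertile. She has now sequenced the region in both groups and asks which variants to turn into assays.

The marker can only be as good as the group labels, and the nonfunctional label has not been established. Wheats with nearly seedless F1s can restore at the ordinary level in the first backcross, with the same one copy of 1BS. Her fertility check points to a cytoplasmic effect but leaves the allele's quality open. All three parents may carry working restorers, in which case she would be designing assays for irrelevant variants.

Before choosing any, she should pollinate those F1s with the 1RS.1BL maintainer and keep the roughly half of the offspring that are 1B + 1RS.1BL. She should score bagged heads plant by plant, including a single-dose restorer, the sterile tester and wheat-cytoplasm controls in the planting. Any family that matches the single-dose restorer, at about 2 seeds per spikelet, moves its parent into the functional group.

That outcome is the most likely, although it rests on little replication. Only parents whose chromosomes keep failing in later backcrosses and with a second tester belong in the nonfunctional group. If none remain, this panel cannot yield a diagnostic marker.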